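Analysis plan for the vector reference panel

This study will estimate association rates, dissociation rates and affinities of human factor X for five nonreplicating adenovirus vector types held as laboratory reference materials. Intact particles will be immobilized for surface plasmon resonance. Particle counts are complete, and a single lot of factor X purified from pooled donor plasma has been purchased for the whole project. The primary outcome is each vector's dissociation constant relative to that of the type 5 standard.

Binding curves obtained with plasma-derived factor X can be distorted by trace factor Xa on some adenovirus types and unaffected on others. The error therefore need not cancel in a ratio, even within one lot.

Only runs using inhibited protein will enter the primary analysis. Eligible material will have received GGACK (125 µM, 30 minutes, on ice) to inactivate Xa irreversibly, followed by dialysis at 4°C into calcium-containing assay buffer. A negative chromogenic Xa test and a post-dialysis concentration are required. This rule covers all five vectors.

Each series will comprise at least four concentrations and one duplicate. After reference and blank subtraction, a global 1:1 fit will yield KD = koff/kon. Poor fits will be reported without constants and examined for aggregation and mass transport. Baseline drift and changes between repeated injections will be flagged.

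Support for the Xa effect is observational, and neither its sign nor its magnitude is known, so no numerical adjustment will be applied. A secondary analysis will contrast inhibited with mock-treated protein on previously unexposed surfaces of every vector.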